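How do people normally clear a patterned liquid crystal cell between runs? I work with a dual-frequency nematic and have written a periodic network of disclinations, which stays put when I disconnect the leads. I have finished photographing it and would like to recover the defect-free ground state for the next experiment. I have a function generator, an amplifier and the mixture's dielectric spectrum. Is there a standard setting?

Sweep downward through the crossover frequency at moderate voltage, hold below it until the cell is mostly vertical and the lines are gone, then turn the field off. Your spectrum shows the crossover where the dielectric anisotropy changes sign. Try roughly 8 Vrms, going from three times that frequency to half of it over tens of seconds.

Near crossover, the director fluctuates strongly and disrupts the network. With low frequency alone, the cell can look cleared yet recover pieces of grid once unpowered. Support for this is qualitative, so check your relaxed texture over several cycles.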